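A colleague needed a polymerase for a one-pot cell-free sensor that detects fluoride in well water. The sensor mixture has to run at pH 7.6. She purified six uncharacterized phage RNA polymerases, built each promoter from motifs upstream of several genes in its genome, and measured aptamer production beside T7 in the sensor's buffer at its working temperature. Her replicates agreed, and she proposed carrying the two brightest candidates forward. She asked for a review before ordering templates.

Her comparison is the right one, and she should proceed.

A screen in one mildly alkaline buffer can mislead when the aim is to find each enzyme's highest yield and the final recipe is open to change. Some phage polymerases work several times better near pH 6.5, and that kind of search needs an acidic condition before anything is rejected. Here, however, transcription must happen at pH 7.6, inside the sensor mixture. Activity at another pH would contribute nothing to the device, so a titration could not improve her choice.

She should subtract the no-enzyme blank from each reading, divide by the blank-subtracted T7 reading from the same buffer, and rank the averages. She can then order the real sensor template for the two leaders. Because a short aptamer says little about longer transcripts, she should measure purified RNA from that template and multiply its mass by the full-length fraction on a denaturing gel. Her report should describe the result as a ranking under the sensor's operating conditions.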